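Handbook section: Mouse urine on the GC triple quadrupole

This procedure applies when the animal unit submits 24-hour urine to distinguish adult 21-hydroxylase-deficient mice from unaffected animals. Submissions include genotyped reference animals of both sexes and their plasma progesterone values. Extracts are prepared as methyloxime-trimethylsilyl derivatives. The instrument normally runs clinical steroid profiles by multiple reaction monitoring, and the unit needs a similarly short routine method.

1. Begin in full-scan mode, comparing genotypes within each sex. Adult mouse adrenals lack CYP17A1, and the accumulating progesterone undergoes extensive hydroxylation. Transitions borrowed from human markers or their 17-deoxy counterparts can leave the useful compound unrecorded.
2. Locate trihydroxylated tetrahydroprogesterone, because it marks mutants of both sexes. Its added hydroxyls are tentatively placed at 6, 11 and 16. Keep peaks that have no library match.
3. Search using calculated masses. Derivatization adds 29 per ketone and 72 per hydroxyl, giving 366 + 29 + (4 × 72) = 683, with fragments predicted at m/z 652 and 562.
4. Inspect the complete spectrum and retention index, because tetrahydrocortisol shares the formula.
5. Build quantifier and qualifier transitions from observed product ions, since calculated masses need confirmation. Without an authentic standard, label results tentative and semiquantitative.
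6. Use tetrahydrocorticosterone only as support in females. Expect it to be undetectable even in healthy males.
7. Validate sex-specific cutoffs in independent genotyped mice and against plasma progesterone, because diagnostic accuracy is unestablished. Repeat step 1 whenever age, strain or mutation changes.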